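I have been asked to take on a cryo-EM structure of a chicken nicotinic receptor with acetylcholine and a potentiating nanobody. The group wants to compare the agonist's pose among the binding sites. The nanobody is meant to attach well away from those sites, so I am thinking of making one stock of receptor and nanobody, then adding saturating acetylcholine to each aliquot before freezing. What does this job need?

I should put acetylcholine in before the nanobody, which rules out my premixed stock. In α3β3γ2 GABAA receptors, giving the potentiator α3NB83 a head start leaves one pocket shut without visible GABA, although it binds elsewhere. Giving 200 µM GABA before 5 to 7 µM nanobody yields density in both. That is not established for my receptor, but it means I cannot count on saturation and a distant epitope. I will start with agonist, compare the sites at one contour, and place acetylcholine only where the density justifies it.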